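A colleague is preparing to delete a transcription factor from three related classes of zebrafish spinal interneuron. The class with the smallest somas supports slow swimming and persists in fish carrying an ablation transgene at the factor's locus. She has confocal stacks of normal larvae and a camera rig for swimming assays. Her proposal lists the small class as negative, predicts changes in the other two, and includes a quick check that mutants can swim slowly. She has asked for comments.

The prediction for the small class needs revisiting. Ablation reports only whether a cell made a lethal dose of toxin. A weakly active locus may spare a neuron while supplying transcription factor that it needs.

She should first run fluorescent in situ hybridization on identified control neurons, subtract background from each cell's mean intensity, and check specificity in mutant tissue. She can then rank the classes by signal. If soma size rises with expression and the small class has real signal, she should predict shrinkage in all three, with the smallest cells falling below their usual size. If sensitive assays find nothing, that prediction does not apply to them.

Comparisons should use matched spinal segments, with markers to confirm identity and counts to detect cell loss. The swimming check should measure quality, such as bout regularity, because larvae with a weakened circuit may still swim.

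This reasoning comes from one factor in mouse retina, so a pilot clutch should test it and set the expected effect size. Blaming a swimming deficit on the small class would require deletion confined to that class.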